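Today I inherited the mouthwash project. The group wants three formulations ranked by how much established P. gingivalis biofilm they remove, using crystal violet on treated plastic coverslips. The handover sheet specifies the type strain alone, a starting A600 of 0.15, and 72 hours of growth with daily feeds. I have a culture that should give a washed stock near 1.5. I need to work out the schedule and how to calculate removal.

My ranking will mean nothing unless there is attached biofilm to remove, so the 0.15 needs attention first. It sounds sensible for a slow grower, but with this organism more inoculum can mean less biofilm. If my controls are almost bare, I will be dividing by noise. I will default to 0.01, which takes hold despite the feeds.

I need brain heart infusion with hemin and menadione reducing at least 48 hours ahead. I will wash a 48-hour anaerobic culture once with PBS, resuspend it in that broth and measure it. The volume to add is 0.01 × final volume ÷ stock A600, so a stock at 1.5 means 0.4 mL made up to 60 mL. The coverslips then sit unshaken and anaerobic for 72 hours, with about three-quarters of the broth swapped daily, before one gentle PBS rinse.

I cannot claim that 0.15 will fail, since the inverse trend is an unquantified observation from a single lab and its cause is unknown. My first round will therefore cover 0.003, 0.01, 0.03, 0.1 and 0.3 from three independent cultures. I will choose by crystal violet left after rinsing, subtracting a coverslip that saw only medium. Species-specific qPCR gives me a second look, though it includes DNA from dead cells and the matrix.

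If I find bare plastic under cloudy broth, my first move is fewer cells. If the broth is clear too, I will check viability and oxygen exclusion. A new strain, medium, surface or duration means redoing the series.

Then I can give matched coverslips each mouthwash or PBS, with equal contact times and handling. Using blank-corrected readings, percent removal is 100 × (1 − treated ÷ PBS control). I will rank formulations only from batches whose controls stain well above the blank.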